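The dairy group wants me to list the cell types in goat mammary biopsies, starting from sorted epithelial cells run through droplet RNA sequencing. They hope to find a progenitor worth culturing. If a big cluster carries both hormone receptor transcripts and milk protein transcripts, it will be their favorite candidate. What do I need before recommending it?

I need to check for two cells sharing a barcode. In adult mouse mammary data, some similar clusters show doublet signatures, even when sorted and too plentiful for chance loading. Whether goats behave likewise is uncertain, but I won't accept size as proof. I'll borrow the mouse screen for each biopsy. Are counts high? Are markers of its own missing? Do DoubletFinder calls crowd into it? Does it closely match the average of the hormone-sensing and alveolar mean normalized profiles? Only with four yeses will I strike it from the list as putative doublets.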